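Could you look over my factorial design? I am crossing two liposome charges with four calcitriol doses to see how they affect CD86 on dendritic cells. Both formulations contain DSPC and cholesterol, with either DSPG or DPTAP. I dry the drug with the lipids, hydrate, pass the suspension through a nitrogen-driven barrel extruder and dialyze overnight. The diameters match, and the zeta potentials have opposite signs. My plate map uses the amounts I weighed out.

Rebuild both arms with DOPC first. With saturated DSPC and cholesterol, only about 2% of the calcitriol remains after extrusion and dialysis, whichever charge you choose, so your plate map probably overstates every dose about fiftyfold. Unsaturated DOPC keeps roughly 60%, with little change in diameter or zeta potential, which means neither reading confirms loading. These estimates have a narrow evidence base, so measure the drug by reversed-phase chromatography before extrusion and after dialysis, correcting for volume changes. Then set all four doses from each batch's measured final concentration.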